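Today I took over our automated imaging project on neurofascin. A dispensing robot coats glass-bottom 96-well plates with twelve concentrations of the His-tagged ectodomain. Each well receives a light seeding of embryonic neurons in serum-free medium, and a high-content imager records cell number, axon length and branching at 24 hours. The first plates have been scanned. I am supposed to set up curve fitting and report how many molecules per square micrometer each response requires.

Curve fitting cannot get that number from these plates. The robot controls concentration in solution, which does not tell me how much usable protein is on the surface. More seriously, glass can support attachment and axons without any coating, apparently through proteins released by the cells. Light seeding and a single serum-free day do not prevent this, so an active protein could give a flat curve. Labs disagree about the extent of the effect, and I will check it in uncoated wells.

Above all, I need well bottoms that cells cannot grip without neurofascin.

1. I will obtain glass patterned with hexagonal arrays of roughly 5 nm gold dots by block copolymer micelle nanolithography, and inspect each batch by electron microscopy.
2. I will start near the native membrane density and work downward, provisionally using 30, 55, 70, 85 and 140 nm spacings. At one molecule per dot, density per µm² equals 1.155 × 10⁶/d², with d in nanometers, so this covers about 1,300 to 60.
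3. I will passivate between the dots with polyethylene glycol (PEG) silane and mount the glass under bottomless wells.
4. I will bind thiol-nitrilotriacetic acid to the gold and charge it with nickel.
5. After confirming that the His tag is membrane-proximal, I will add ectodomain at 1 µg/mL in PBS overnight at 4°C, give five 15-minute washes and seed.
6. Each run will include PEG-only, bare-glass and laminin wells. PEG should hold essentially no cells, and laminin should give good growth. Immunostaining, cells and axons must end where the pattern ends.
7. I will analyze each readout separately, adding spacings around thresholds or dips before choosing a curve shape.

Axons need not outgrow those on glass for this to work, since growth on an inert background shows that neurofascin suffices. Patterning also changes orientation and uniformity, so I cannot credit every difference to passivation. If arrays are unavailable, any substitute, including albumin blocking, must first keep ligand-free wells empty for all 24 hours.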